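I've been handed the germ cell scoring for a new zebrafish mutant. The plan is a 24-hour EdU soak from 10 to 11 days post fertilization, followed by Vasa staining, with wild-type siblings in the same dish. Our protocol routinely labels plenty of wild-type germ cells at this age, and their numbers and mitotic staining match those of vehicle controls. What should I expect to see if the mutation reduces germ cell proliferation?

A rushed reading would go wrong if I called germ cells quiescent merely because the soma around them was labeled. In larval zebrafish, EdU immersion can miss germ cells that are multiplying, and somatic signal only proves that the reagent got in and the detection worked. Results differ between labs, so the thing to check is how germ cells behave under our own protocol.

We already have that answer. Our wild-type germ cells label at this very age, so my positive control is the right cell type. The exposure also leaves their numbers and mitotic staining unchanged, which gives me no reason to reduce it or to replace the assay.

If the mutation reduces proliferation, I expect a smaller fraction of Vasa-positive cells to carry EdU in mutants than in their siblings. The wild types in the dish will show me whether this run behaved normally. I'll keep the usual soak, calculate the labeled fraction for each larva, and compare the genotypes.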